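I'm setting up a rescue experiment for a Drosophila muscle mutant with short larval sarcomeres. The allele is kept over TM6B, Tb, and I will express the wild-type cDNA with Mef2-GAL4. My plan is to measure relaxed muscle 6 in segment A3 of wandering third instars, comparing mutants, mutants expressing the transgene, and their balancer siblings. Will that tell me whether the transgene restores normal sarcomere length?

Replace the balancer siblings with non-Tubby controls of matching background and age. Tubby larvae have short sarcomeres, so a partial rescue could look complete beside them.

Next, consider growth. Larger larvae have longer sarcomeres in this muscle, in all likelihood even within the third instar, so a transgene that merely improves growth might appear to repair sarcomeres. Not every lab gets the same relationship, so measure yours.

Dissect about 20 differently sized control third instars with identical pinning, and fit sarcomere length against muscle 6 fibre length. Multiply the slope by the mean fibre-length gap between each pair of genotypes.

If the products are convincingly trivial beside the expected rescue, compare directly. If not, use a common window, such as 400–500 µm, and confirm that the gaps left inside it predict little difference.

Should size matter and genotype itself alter fibre length, try fibre length as a covariate first. This has no established accuracy and may obscure true rescue if restored sarcomeres lengthen the fibre, so present both versions. Claim rescue beyond improved growth only if size cannot account for the recovery.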